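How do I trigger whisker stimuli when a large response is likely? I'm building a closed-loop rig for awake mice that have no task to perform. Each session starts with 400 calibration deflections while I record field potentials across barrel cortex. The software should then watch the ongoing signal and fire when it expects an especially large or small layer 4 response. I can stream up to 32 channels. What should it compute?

Use the calibration block to choose which frequencies go into your synchronization ratio. For each two-second prestimulus window, divide the power in a candidate band by 1–50 Hz power. Sweep the top edge from 5 to 40 Hz or beyond, with a few bottom edges from 1 Hz.

Hard-coding the familiar 1–5 Hz can cost around a third of the variance you could predict, blurring your large and small groups. That band was devised under anesthesia, and waking states differ over a broader range.

Stream one channel near layer 4, as more are unlikely to help. Pair the ratio with the latest 10 ms mean voltage, minus the mean from 1000 to 200 ms earlier, using causal filters. Regress two principal component weights of the onset-subtracted 25 ms response on these features. Choose the band by five-fold cross-validation on 70% of calibration trials, and compare it with 1–5 Hz on the rest. If there is no time to tune, start near 1–27 Hz.

Most variance will remain unpredicted, so verify the separation in your triggered trials.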